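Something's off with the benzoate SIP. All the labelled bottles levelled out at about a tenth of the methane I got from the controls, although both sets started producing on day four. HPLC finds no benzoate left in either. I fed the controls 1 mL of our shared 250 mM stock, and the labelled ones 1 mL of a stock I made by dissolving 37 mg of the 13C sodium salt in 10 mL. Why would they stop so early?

They ran out of benzoate, because your labelled stock is ten times too dilute. At about 151 g/mol, 37 mg in 10 mL is roughly 25 mM, so those bottles got 25 µmol against the controls' 250. The cultures are fine.

1. Confirm it by running both stocks on the HPLC.
2. Make a 250 mM stock with 378 mg in 10 mL of anoxic water, or 38 mg per mL to save label.
3. Add 0.9 mL to each labelled bottle to make up the difference, and harvest at the same cumulative methane as the controls.

Freeze control samples now if they've finished. If the labelled bottles have starved for weeks, or you need strictly matched timing, restart both sets.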